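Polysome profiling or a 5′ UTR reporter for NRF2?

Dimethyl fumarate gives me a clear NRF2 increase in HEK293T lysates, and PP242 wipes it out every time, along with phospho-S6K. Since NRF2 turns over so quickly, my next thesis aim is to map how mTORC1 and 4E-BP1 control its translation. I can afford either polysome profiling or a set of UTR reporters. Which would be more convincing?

**Best answer:** Buy some Torin1 before either. Your aim assumes that PP242 acts through mTOR, yet in HEK293T cells it can abolish NRF2 induction while Torin1, rapamycin and starvation leave it standing. Even a short-lived protein can keep accumulating with mTORC1 inhibited. Your phospho-S6K blot confirms inhibition without showing that it caused the NRF2 loss, and neither proposed assay would identify PP242's relevant target.

Set up wells with and without four hours of dimethyl fumarate under vehicle, PP242, Torin1 (try 250 nM), rapamycin (20–100 nM), and serum and amino acid deprivation. The crucial pair is PP242 and Torin1, dosed to suppress phospho-S6K and phospho-4E-BP1 equally. Normalize NRF2 to loading, subtract each baseline, and test those increases against vehicle's.

If Torin1 blocks too, confirm genetically and pursue your aim. If PP242 stands alone, rewrite the aim around a probable off-target effect. Then try 10 μM MG-132 for three to four hours with and without PP242, since normal buildup would argue against reduced synthesis.

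The off-target evidence is sparse and not every lab agrees, so verify it with your activator.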